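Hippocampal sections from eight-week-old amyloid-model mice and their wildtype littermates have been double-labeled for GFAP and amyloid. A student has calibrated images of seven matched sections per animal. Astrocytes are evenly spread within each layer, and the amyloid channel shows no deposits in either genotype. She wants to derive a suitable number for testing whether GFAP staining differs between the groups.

Apply one fixed threshold to every image and measure ordinary total GFAP coverage. The reason this is enough follows from how stained area adds up.

If plaque-centered clusters fill a fraction p of the tissue, coverage equals p × (coverage within clusters) + (1 − p) × (coverage elsewhere). In older, plaque-bearing mice, the first term can grow while the second shrinks, hiding gliosis. Reports of that effect are mixed, but it is the reason to measure large clusters separately in such animals.

These mice have no deposits, and their astrocytes are evenly spread. With p effectively zero, only the second term remains, and filtering by size would add little.

A section's positive area is its coverage multiplied by its region area, so the area-weighted value for each mouse is

Total coverage (%) = 100 × Σ positive area / Σ region area.

Calculate this for each outlined region, and overlay the masks on the originals to check that they follow the astrocytes. Then compare genotypes, allowing for litter and multiple comparisons, and read any difference as a general change in GFAP-positive area.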